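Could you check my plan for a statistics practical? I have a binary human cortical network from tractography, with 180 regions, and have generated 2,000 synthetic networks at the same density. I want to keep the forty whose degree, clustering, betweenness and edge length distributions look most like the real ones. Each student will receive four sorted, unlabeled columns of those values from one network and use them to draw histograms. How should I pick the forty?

The usual approach is to rank networks by max(KS), whose flaw is that it can approve a network with its hubs in the wrong places. In human connectomes it responds more to misplaced short edges than to misplaced long ones, although long edges do more to decide which regions become hubs. When a conclusion depends on particular regions or pathways, long-range accuracy therefore needs its own check.

Your students, however, receive only sorted, unlabeled values. A hub contributes the same number to a histogram wherever it sits, so the ordinary score measures just what you need.

For each synthetic network, build the cumulative distributions of degree, clustering, betweenness and edge length. Find the largest vertical gap between each curve and its empirical counterpart, and take the greatest of those four gaps as max(KS). Sort the 2,000 networks by that value and keep the lowest forty. Overlay their histograms on the real ones to confirm that the resemblance is close enough for your class, and then export the columns.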